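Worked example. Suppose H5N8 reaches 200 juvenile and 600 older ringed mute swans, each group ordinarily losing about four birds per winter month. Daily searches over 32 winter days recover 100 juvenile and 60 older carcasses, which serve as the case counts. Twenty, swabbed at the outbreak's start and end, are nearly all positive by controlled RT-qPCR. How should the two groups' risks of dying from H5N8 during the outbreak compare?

The crude risks are 100 of 200, or 50%, for juveniles and 60 of 600, or 10%, for older swans, giving a ratio of five.

Most carcasses were not tested, so some ordinary winter deaths will have been counted as influenza. This error does not cancel exactly, because about four expected deaths per group make up 4% of juvenile carcasses but 7% of older ones. Subtracting them gives 96 of 200, or 48%, and 56 of 600, or 9.3%, so the ratio barely moves, to about 5.1. Even halving the ratio would require roughly 50 unrelated juvenile deaths, more than ten times the usual number. The swabs argue against that, since nearly all were positive at the start and end of the outbreak, when background deaths should form their largest share.

Carcass recovery is the other error assumed to cancel. Missing the same fraction in both groups would lower both risks while preserving their ratio, whereas missing more older birds would exaggerate it. To erase the difference, however, searchers would have to overlook about 240 older carcasses while finding every juvenile. That is implausible for large, conspicuous birds sought daily over the same period, and the rings make substantial confusion between the age groups unlikely.

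Juveniles therefore had about five times the risk of dying from H5N8 during the outbreak, roughly 48% against 9% after allowing for ordinary mortality. The carcass counts are adequate for that comparison, although they do not distinguish whether juveniles were infected more often or died more often once infected.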